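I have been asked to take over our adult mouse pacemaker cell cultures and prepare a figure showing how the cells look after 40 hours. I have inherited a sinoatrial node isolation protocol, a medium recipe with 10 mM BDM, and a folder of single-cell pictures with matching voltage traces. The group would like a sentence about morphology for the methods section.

Every picture shows one cell that somebody chose to patch. That tells me nothing about its neighbors. BDM leaves a few cells looking newly isolated, which may be enough for patching, but overall I should expect the shortening and rounding I would get with no uncoupler.

If we want shape preserved, I need to order (S)-nitro-blebbistatin and use it at 20 µM throughout culture. That should hold both length and the share of spindles. Regular blebbistatin at about 6.5 µM is my fallback, since length holds and only some spindles are lost.

Not every lab sees the same thing, so I want my own numbers. I'll share each isolation among those two drugs, BDM and plain medium, then take random wide views at 0 and 40 hours. I'll trace midlines with round cells included, work out 100 × elongated / total, and track counts per field for detachment. About three isolations should tell me how many more I need to detect a drop in BDM. The methods sentence can wait until then.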